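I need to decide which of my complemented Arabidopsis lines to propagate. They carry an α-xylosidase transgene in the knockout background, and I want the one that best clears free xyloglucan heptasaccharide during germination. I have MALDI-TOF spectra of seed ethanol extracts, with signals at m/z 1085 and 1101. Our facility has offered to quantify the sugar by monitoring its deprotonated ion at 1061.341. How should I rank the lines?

Have the facility monitor 1077.336 too. Your 1101 peak need not be a potassium adduct, because xylosidase-deficient seeds can accumulate oxidized heptasaccharide. A line could look cleared at 1061 while retaining that product.

In negative-mode LC-MS/MS, the oxidized sugar keeps its 15.995 Da offset. Confirm it through the 1077 to 941 fragmentation, a 136 Da cross-ring loss in place of the ordinary 120 Da. Then normalize each form separately to a stable reference peak, and favor lines in which both approach wild-type levels.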